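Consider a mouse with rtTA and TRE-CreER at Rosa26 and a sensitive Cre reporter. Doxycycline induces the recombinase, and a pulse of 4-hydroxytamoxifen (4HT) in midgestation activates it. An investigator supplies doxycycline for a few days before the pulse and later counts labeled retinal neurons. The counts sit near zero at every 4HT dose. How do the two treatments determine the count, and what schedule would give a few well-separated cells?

A cell is labeled only if its promoter is still inducible, doxycycline drives CreER production, and 4HT triggers recombination. Roughly, therefore:

Expected count = M × f × r.

Here M is the number of candidate cells, f is the fraction still inducible, and r is their chance of recombining. More 4HT raises r, but r cannot exceed one, so the count cannot exceed M × f.

An unused Tet promoter can lose inducibility during development. If doxycycline begins after about embryonic day 5 (E5), f approaches zero and the dose curve goes flat. Exposure from conception preserves f but allows some recombination without 4HT.

The schedule follows from these constraints. Count from the plug and start doxycycline at E2–E4, piloting 1 mg/mL in water until a day after 4HT. With that fixed, titrate one intraperitoneal 4HT injection at E10–E12 toward 1–50 cells per retina. Check background with doxycycline-only litters.

Epigenetic silencing is the probable, unconfirmed explanation. For another locus or tissue, locate the window by comparing early and late starts.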